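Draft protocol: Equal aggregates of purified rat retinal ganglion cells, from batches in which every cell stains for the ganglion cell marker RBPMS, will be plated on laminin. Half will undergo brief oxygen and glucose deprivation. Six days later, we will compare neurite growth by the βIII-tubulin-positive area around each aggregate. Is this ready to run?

Comments: A lone marker read after an insult can mislead whenever something besides its intended target carries it. The protein MPP8, for instance, is used to locate the silencing complex HUSH on DNA, but also binds there without it. In explants of ischemic retina, increased numbers of Müller cells and astrocytes crawl out, some bearing βIII-tubulin, and mimic extra growth. Those cultures call for counts of GFAP-negative axons at a fixed distance.

The error needs a supply of glia. These aggregates contain only ganglion cells, identified by an unrelated marker, so labelled outgrowth belongs to neurons. Proceed as drafted:

1. Fix and stain both groups together on day six.
2. Measure tubulin area outside each aggregate with one threshold.
3. Average within each preparation and compare treatments.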